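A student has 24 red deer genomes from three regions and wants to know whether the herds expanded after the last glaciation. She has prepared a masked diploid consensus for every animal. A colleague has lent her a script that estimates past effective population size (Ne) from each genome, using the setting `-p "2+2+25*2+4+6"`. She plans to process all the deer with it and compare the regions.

**1. Why is the borrowed setting insufficient?**

It splits PSMC's first time interval. Splitting can erase a false recent peak, but it can also introduce one, and deer of the same species may respond in opposite ways. She could mistake the result for a postglacial boom.

**2. What should she run, and how should she choose?**

Each deer needs three otherwise identical runs: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The unsplit run is essential because both split runs can share an artifact. She can score an isolated recent spike by dividing its Ne by that of its higher neighbor, then keep the lowest-scoring pattern for that animal. There is no validated cutoff. Rises spanning several intervals do not count against a pattern, and a spike present in all three runs leaves that period unresolved.

**3. What must she check before comparing regions?**

She should confirm that older history agrees across patterns, bootstrap and report each selection, and verify that regional differences also appear under a shared pattern. The supporting evidence comes from one species, so she should test the younger history with SMC++ as well.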